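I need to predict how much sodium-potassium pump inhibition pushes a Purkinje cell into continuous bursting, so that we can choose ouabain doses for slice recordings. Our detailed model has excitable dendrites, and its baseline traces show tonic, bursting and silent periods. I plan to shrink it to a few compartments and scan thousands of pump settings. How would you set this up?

Your tonic periods occur while potassium current restrains a dendritic spike generator some distance from the soma. Collapsing the tree shortens that distance and can abolish tonic firing before any inhibition, making your threshold misleading. Added membrane will not restore distance.

First place a cylinder with dendritic channels between soma and collapsed tree, provisionally 400 µm long and 3 µm wide. Adjust its length at your axial resistivity, updating the area correction, until all three periods match. Check that increasing inhibition gives continuous bursting and then depolarization block in both models before scanning.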